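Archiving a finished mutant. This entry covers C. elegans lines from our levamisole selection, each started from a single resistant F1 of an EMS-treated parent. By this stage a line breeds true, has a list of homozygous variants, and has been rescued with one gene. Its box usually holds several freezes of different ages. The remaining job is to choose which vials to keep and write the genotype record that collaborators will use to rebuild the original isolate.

1. Keep the oldest unbackcrossed freeze, and sequence it with the parent before discarding anything. An F1 can owe its resistance to two recessive mutations, each heterozygous. When one becomes homozygous and suffices, a partner in an essential gene can drop out, leaving a line that still breeds true and is rescued by one gene. For new isolates, always save the first descendants and their DNA.

2. Record heterozygous calls as well as homozygous ones. Include missense, nonsense, splice and frameshift changes, even in essential genes. Accept fractions well below 0.5, because the partner may already have been declining.

3. Use younger freezes only for comparison. Without selection or linkage, carriers of a recessive lethal or sterile allele make up 2/(2^n + 1) of fertile animals after n selfings, or about 6% after five. Absence from a late vial therefore does not clear a variant.

4. Narrow the list by mapping, then knock down every candidate in wild type on levamisole. Continue after the known gene scores. Partial RNAi can expose an essential gene, although a negative result rules nothing out.

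5. Recreate the leading allele in a clean background and test one copy and two. If one copy reproduces the founder's resistance, record a dominant allele and end the search. If the transgene rescues and RNAi mimics the mutant, expect one copy to fail, which leaves the founder unexplained.

6. Test double heterozygotes beside both single heterozygotes at the screening dose. Survival of only the double supports recording both genes. Plate many animals, since survivors can be scarce and sickly.

7. Archive lethal or sterile alleles over a balancer, and genotype a test thaw to confirm that they remain.

8. List the founder's inferred genotype separately from the current line's. Evidence for partner loss is limited and its frequency is unknown, so enter a second gene only when the crosses support it.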